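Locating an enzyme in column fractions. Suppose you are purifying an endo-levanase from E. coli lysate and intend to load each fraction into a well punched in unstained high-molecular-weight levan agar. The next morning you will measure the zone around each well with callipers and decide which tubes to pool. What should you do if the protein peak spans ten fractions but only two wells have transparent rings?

The natural first move is to pool the two fractions that cleared the agar and pour away the others. That may waste active enzyme. With BT1760 on levan of around 5 MDa, concentrated enzyme produces a clear centre edged with turbidity, while expressing E. coli can produce a turbid halo alone, with oligosaccharides inside it. Fractions in wells are a different arrangement, so check what either appearance means in yours.

Keep all the tubes cold, and record turbid and clear rings separately. Load dilutions of an active fraction, a heat-inactivated portion, column buffer and empty-vector lysate into agar made with and without levan, and follow them for two days.

Cut plugs from each type of ring, from distant agar and from the controls. Melt them at 100°C and run 0.5 µL on silica thin-layer chromatography (TLC) beside levan, fructose, sucrose, 1-kestose and nystose. A ladder of oligosaccharides confined to the test rings indicates endo-cleavage.

Count turbidity if it depends on both levan and active enzyme and coincides with that ladder. Failing that, assay the fractions for reducing-sugar release. Pool on confirmed activity, including fractions that never cleared the agar.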